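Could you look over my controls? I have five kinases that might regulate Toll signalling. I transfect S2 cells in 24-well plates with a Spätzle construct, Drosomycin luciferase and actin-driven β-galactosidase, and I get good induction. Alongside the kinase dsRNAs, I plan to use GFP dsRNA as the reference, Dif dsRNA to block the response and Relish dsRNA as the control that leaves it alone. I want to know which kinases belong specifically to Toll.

Change both pathway controls. In this assay, silencing Relish can remove most induction, just as silencing Dorsal does, while silencing Dif leaves most of it. Your design could make a healthy assay look broken. Use MyD88 as the control that should block, and Imd or Kenny as the one that should not.

Results differ between labs, so first calibrate your stock with dsRNAs against MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny. Introduce each with the three plasmids, include induced and uninduced GFP wells, and read after about 48 hours. With R as luciferase divided by β-galactosidase, percent activity is 100 × R(knockdown) / R(induced GFP). The uninduced value marks complete loss.

Next, confirm that the Imd-side dsRNAs suppress an Attacin A reporter stimulated for four hours with heat-killed E. coli. If the upstream knockdowns work there but spare the Spätzle response, a Relish requirement is unlikely to mean upstream Imd signalling. If they lower both, investigate unintended Imd stimulation.

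Finally, compare your kinases with MyD88 and Imd in both assays. Confirm promising ones in flies, using several target genes with and without infection.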